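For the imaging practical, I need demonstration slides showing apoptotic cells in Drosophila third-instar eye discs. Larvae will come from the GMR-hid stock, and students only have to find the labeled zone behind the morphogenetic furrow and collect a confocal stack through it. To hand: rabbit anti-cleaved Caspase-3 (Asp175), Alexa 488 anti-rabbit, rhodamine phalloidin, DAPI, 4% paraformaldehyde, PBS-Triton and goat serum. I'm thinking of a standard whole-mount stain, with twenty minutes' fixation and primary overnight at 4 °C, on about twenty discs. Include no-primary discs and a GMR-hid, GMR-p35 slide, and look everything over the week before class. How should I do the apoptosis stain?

GMR-hid discs have abundant apoptosis behind the furrow, while the tissue ahead of it does not express the transgene. Each disc therefore carries its own comparison, fixed and stained identically. The two regions differ in differentiation and cell packing, but the disc is thin enough for Triton and an overnight incubation to give access to both, and those differences are unlikely to mimic strong bands of labeled cells. The no-primary discs cover autofluorescence and secondary binding, and the three fluorophores separate readily with sequential scanning.

The GMR-hid, GMR-p35 slide is less straightforward. It is presumably meant to show the signal disappearing when death is blocked. However, p35 inhibits the effector caspases while leaving the upstream caspase Dronc active, and this antibody, raised against a mammalian peptide, recognizes Dronc-dependent epitopes in flies. Staining does not require the cell to finish dying. The rescued cells also remain in the tissue instead of being cleared, so these discs can stain strongly even though p35 is working. You would spend time obtaining or crossing flies for a supposed negative that may well be positive, and students who only need to find a zone and collect a stack gain nothing from it.

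Leave out the p35 slide and run the standard stain on your twenty discs, keeping a few as the no-primary sample. Dissect wandering larvae with the discs attached to the mouth hooks, fix for twenty minutes, wash in PBS with 0.3% Triton, and block in 5% goat serum. Incubate overnight at 4 °C in primary at the supplier's recommended dilution, wash, and add the secondary with phalloidin and DAPI for two hours at room temperature. Wash again, free the discs, and mount them with spacers so that there is depth to image. Look them over the week before as planned, then store them cold and dark until class.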